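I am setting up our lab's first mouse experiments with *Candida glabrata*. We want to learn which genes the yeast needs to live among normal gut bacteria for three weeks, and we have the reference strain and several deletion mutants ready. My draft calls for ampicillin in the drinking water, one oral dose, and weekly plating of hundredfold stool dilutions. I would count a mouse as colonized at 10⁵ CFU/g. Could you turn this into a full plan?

Your question depends on normal gut bacteria, and ampicillin would disturb them, possibly hiding a mutant's competitive defect. Try plain water first. Untreated mice can carry about 10³ CFU/g in the cecum for three weeks, a level your dilutions would miss and your threshold would reject.

Be prepared for clearance, though. Three-week carriage comes from one facility. Elsewhere, the yeast can vanish within 2–6 days at similar doses, or mostly by day 14 at a twentyfold lower dose. Nobody knows why, so begin with a wild-type pilot.

1. Acclimate female C57BL/6J mice in several filter-top cages and start at eight weeks of age. Provide standard chow and plain water from arrival, with no antibiotics or immunosuppression.
2. Gavage 10⁸ cells once on day 0. Give separately housed controls buffered saline.
3. Collect each mouse's stool on days 1, 3, 7, 10, 14, 17 and 21. Early positives may be passing inoculum.
4. Weigh and homogenize the samples, then plate them on chromogenic Candida agar, including undiluted homogenate. Plate the cecum on day 21.
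5. Calculate CFU/g as colonies × dilution factor × homogenate volume ÷ (plated volume × sample grams). With 50 mg in 1 mL and 0.1 mL plated, the one-colony detection limit is 200 CFU/g. Use less buffer or extra plates when colonies are sparse.
6. Accept the model if most mice plateau and are still positive on day 21 while controls remain negative.
7. If it fails, check inoculum viability and your detection limit, remembering that the loss may well be real. Consider ampicillin at 1 mg/mL in the water only for real clearance or a need for high burdens, accepting an altered microbiota.
8. Once the model works, compare the mutants with wild type. Report the fraction still positive as well as log CFU/g, since a defect may appear as clearance. Limit your conclusions to three weeks.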